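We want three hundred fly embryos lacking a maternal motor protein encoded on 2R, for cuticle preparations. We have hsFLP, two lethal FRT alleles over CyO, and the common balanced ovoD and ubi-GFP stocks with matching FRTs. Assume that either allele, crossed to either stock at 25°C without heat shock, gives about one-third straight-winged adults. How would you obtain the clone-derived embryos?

Either route pairs your mutation with a ready-made chromosome, and such stocks can harbour changes that get mistaken for your gene's effects. In worms, the background of the stock ceh-17 mutant conceals its sleep defect.

For the corresponding fly problem to arise, the tool chromosome must fail to cover your lethal allele. That happens with grainyhead, probably because the 2R ovoD transgene disrupts it, so the intended mothers die and one must sort GFP-marked clones instead. But one-third straight-winged adults is just what two balanced stocks give when that class survives. Your mothers are viable.

Use ovoD. Cross hsFLP; FRT mutant/CyO virgins to ovoD males, and heat-shock the larvae at 37°C for one to two hours on two consecutive days. Mate the straight-winged daughters and collect their eggs, with no fluorescence sorting.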